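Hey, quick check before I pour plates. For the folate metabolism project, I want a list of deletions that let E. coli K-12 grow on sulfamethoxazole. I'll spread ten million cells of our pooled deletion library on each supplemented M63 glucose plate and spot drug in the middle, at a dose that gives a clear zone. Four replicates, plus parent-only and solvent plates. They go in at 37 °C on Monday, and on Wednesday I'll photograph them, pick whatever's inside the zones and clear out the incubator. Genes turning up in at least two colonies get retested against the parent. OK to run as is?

Library coverage looks ample. Ten million cells across roughly four thousand deletions gives about 2,500 cells per strain per plate, so even a modest zone samples each many times. Spontaneous resistance could add colonies, but parent-only plates, repeated hits and retesting should deal with most of those. A heavy inoculum or supplements that supply folate end products can weaken sulfonamides, yet a clear zone under these conditions would show that inhibition is adequate.

The remaining issue is what will be visible by Wednesday. Two days is enough when a resistant mutant grows at nearly its normal rate, as one with an insensitive target might. A deletion is more likely to help indirectly, by shifting precursor supply, reducing folate demand or diverting less pterin into other products. Such a strain may remain partly starved of folate and also carry the cost of its missing gene. Even healthy K-12 can need about two days to make good colonies on minimal glucose agar, so unless the supplements are rich, there is little margin. A strain growing at a half or a third of that rate could still be invisible.

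Sulfamethoxazole is mainly bacteriostatic, so an apparently empty zone can contain living cells that are slowly forming colonies. Clearing the incubator would discard them, and neither replication nor retesting can recover strains that were never picked. The result could be a short or empty list that looks convincing.

The design is sound, but the Wednesday endpoint carries a substantial, though not certain, risk of missing real hits. Photograph and pick on Wednesday as planned, then keep all the plates, including controls, at 37 °C and protected from drying until the following Monday, picking new colonies as they appear. Give the retests equally long on fresh drug plates, which will separate slow resistant growth from late escape as the spotted drug diffuses.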